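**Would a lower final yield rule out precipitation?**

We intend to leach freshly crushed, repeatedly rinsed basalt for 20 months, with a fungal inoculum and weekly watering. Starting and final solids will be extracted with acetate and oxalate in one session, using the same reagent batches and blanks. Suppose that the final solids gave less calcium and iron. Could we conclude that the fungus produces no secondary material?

**Best answer**

Most people would worry about analytical drift over 20 months, but extracting everything together with shared reagents and blanks deals with that.

Look instead at the assumption that your reference contributes only a fixed background. A comparator that generates extra signal can conceal an effect, or reverse it if strong enough. In psychology, a supposedly neutral nature video watched alone in dim light itself produces detachment, making procedures designed to induce that feeling seem weaker.

Your unreacted basalt also generates signal, probably from fresh faces, microcracks and attached dust. Leaching erodes this, so your difference equals new secondary material minus lost initial extractability. You could dismiss a fungus that had formed plenty.

So no, you couldn't. Even after wet sieving and rinsing, crushed basalt can out-yield its weathered counterpart at 20 months, and a negative difference does not show that nothing precipitated. Report both sets as acetate-extractable and oxalate-extractable pools, with the difference labelled a net change in extractability. Add replicated uninoculated columns, leached equally long, to obtain the relative fungal effect. Unless grain surfaces or extract element ratios supply independent evidence, describe secondary formation as unresolved.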